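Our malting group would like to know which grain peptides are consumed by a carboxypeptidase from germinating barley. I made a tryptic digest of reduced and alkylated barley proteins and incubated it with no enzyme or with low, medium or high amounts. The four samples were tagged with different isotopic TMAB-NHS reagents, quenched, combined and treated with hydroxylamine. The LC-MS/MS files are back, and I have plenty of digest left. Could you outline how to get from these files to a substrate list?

The decision that will affect your list most is to quantify only peptides without Tyr, His or Cys. Impurities in the tags can iodinate Tyr and His and cyanylate free Cys, to an extent that varies between preparations. The ratio you measure is therefore the true ratio multiplied by (1 − f_enzyme) / (1 − f_control), where f is the share diverted into side products. Simply scoring falling peaks could both invent substrates and miss real ones. Neither hydroxylamine nor normalization restores iodinated material.

1. Set up the search with TMAB on Lys and N-termini, your Cys alkylation, and nontryptic C-termini for trimmed products. Allow oxidized Met, singly and doubly iodinated Tyr and His (+125.897 and +251.793 Da), and cyanylation of unalkylated Cys (+24.995 Da).

2. Accept an identification when it has one tag per free amine, a plausible charge, and b or y assignments for most strong fragments.

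3. Drop every sequence containing any of the three residues, whether it falls, rises or stays level. Its unmodified peak must go too, because that is where signal is lost, even when no side product is detected. This may cost around half your peptides.

4. Score the rest as 1 − enzyme intensity / control intensity. With the high enzyme amount, good substrates lose at least 60% and weak ones 20–60%. Insist on a steady dose trend, and list accumulating products separately.

5. Run a replicate with the tags shuffled. A change that stays with one tag is an artifact.

6. Label equal portions of your spare digest with each reagent, and compare ratio scatter between dropped and kept sequences. Not every batch is known to be affected, so you can readmit peptides if channels match and side products are negligible. Your alkylation should protect Cys, but does nothing for Tyr or His.

Report the excluded residues as untested, without implying that the enzyme avoids them. If they matter for malting, follow up label-free.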